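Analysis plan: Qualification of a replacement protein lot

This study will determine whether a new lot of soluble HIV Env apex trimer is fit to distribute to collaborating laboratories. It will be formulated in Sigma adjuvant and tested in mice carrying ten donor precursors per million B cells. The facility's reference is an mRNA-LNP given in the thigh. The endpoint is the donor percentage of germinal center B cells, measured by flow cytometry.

Donor recruitment by this formulation depends on route, and active protein can score near zero after intramuscular injection. Copying the reference's route could therefore reject a good lot.

Acceptance will rest on epitope-specific donor cells in splenic germinal centers on days 8 and 13 after 10 μg of adjuvanted trimer given intraperitoneally. Intramuscular protein, read in inguinal nodes, will be a secondary route control and cannot fail the lot. Before rejection, we will check specific serum IgG and an intraperitoneal control at about 100 precursors per million. Because supporting evidence is limited, any formulation change will trigger a pilot of both routes.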